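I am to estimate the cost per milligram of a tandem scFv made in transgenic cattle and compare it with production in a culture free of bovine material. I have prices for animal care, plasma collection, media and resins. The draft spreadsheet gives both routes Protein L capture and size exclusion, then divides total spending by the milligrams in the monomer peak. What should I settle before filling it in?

I can't give both routes the same purification. From bovine plasma, Protein L delivers this kind of product with bovine IgG, albumin–product complexes and kappa light chain, whatever the binding chart says. The draft understates the work on the cattle side.

That side needs a 50% saturated ammonium sulfate precipitation, redissolving in phosphate-buffered saline, Protein L capture, acid elution, neutralization and exchange into the same saline at pH 7.2. Then comes Protein G, which retains most of the IgG while I collect the Fc-free product in the flow-through. Superdex 200 follows to reduce albumin. The bovine-free culture needs no Protein G.

My denominator needs attention too. A kappa species of about 50 kDa on nonreducing gels stays with the 57 kDa monomer through sizing, so counting the whole peak as scFv would make each milligram look too cheap. Product loss on Protein G isn't established, so I need a measured recovery there.

I'll charge the extra resin and labor to the cattle route and divide by final milligrams from a product-specific assay.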